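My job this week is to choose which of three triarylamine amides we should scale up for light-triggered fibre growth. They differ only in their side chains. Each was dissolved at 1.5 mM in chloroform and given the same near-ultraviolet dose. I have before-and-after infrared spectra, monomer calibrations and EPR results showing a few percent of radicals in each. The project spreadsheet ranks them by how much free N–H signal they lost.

I should withhold the ranking until I have direct evidence of stacking. The apparent winner may just oxidise most readily, or draw more neutral molecules into mixed-valence aggregates. One radical can change the spectra of several molecules, so subtracting the EPR percentages cannot rescue the order.

I will compute α = 1 − A/(cℓε) from the 3433 cm⁻¹ area, total concentration, path length and each neutral monomer's integrated molar absorptivity. Dark values are estimates. Irradiated values and gains are upper limits, and ranking upper limits does not rank the true gains.

Then I will repeat the exposures as time series, with dark controls matched in age and temperature. Bands near 3200 and 1566 cm⁻¹ earn no credit, as they indicate oxidised species. That assignment is thinly tested, so I will check each compound's 1566 cm⁻¹ kinetics against EPR and 820 nm absorption.

A candidate qualifies only if its 3290 and 1655 cm⁻¹ bands outgrow its control and prompt scattering confirms assembly. If none does, these data cannot choose one.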